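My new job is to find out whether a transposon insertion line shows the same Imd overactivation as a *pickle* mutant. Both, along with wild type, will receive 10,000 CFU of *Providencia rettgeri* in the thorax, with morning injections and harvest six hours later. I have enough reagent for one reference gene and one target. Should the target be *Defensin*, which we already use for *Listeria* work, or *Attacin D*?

I notice that I would be carrying a marker from one stimulus to another. The inputs that control a gene can change with the provocation, and when a second input joins in, losing a brake specific to the first may leave no trace.

*Defensin* answers to Imd alone after *Listeria*, but to Imd plus Toll after *P. rettgeri*. Pickle holds back transcription driven by Relish alone. My mutants could therefore both look normal, and I would learn nothing about whether they share a defect. Falling back on a Diptericin would not help. Six hours into an infection this heavy, Diptericins can be wholly blind to a missing negative regulator, probably because they are already at full output.

I will use *AttD*, which in this infection needs only Imd and can climb beyond the wild-type response. I will calculate 2^(−ΔΔCt) with infected wild type as the calibrator, and collect unchallenged flies of all three genotypes. Other groups report mixed results, so the *pickle* mutant doubles as my check. Unless its *AttD* exceeds wild type, a normal value in the insertion line says little, and I will repeat with a weaker challenge or another transcript.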